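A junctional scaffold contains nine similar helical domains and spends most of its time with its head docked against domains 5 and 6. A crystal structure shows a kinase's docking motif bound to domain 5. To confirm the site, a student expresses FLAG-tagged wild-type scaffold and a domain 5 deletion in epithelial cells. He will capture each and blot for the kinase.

Treat wild-type as a possibly masked baseline, and prepare for the deletion to recover more kinase.

Question 1. How could removing a real site increase binding?

Below saturation, each site contributes roughly its accessible fraction divided by its dissociation constant. Domain 5 also helps hold the scaffold shut. Deleting it loses one contribution but may enlarge several others, which can outweigh the loss. Expecting a weaker band assumes that no other site becomes available.

Question 2. Would a destabilising point mutation avoid the difficulty?

It might not, because unfolding domain 5 can also release the head. He should change the kinase motif's most buried hydrophobic residues to alanine, which should disable binding at every site while leaving the scaffold untouched.

Question 3. What would justify interpreting a stronger band as additional sites?

The gain should hold over at least three experiments normalised to captured bait, and vanish with the motif mutant. Other domains should also bind as short fragments. The structure then still stands. Opening remains unproven until he tests an independent activating mutation with and without the deletion.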